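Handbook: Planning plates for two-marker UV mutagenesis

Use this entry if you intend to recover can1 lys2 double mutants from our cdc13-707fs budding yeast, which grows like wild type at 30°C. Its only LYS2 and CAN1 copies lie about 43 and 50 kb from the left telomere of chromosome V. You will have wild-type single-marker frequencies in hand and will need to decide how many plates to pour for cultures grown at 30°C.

Base the plate count on double mutants measured in this strain. Multiplying wild-type frequencies will underestimate the yield. Despite its healthy growth, the mutant exposes single-stranded DNA out to about 70 kb on this arm, so both markers can lie in one hypermutable stretch.

1. Thaw the mutant and a wild type with identical marker positions. Grow them on YPD for five days at 23°C, then as single colonies for three days at 30°C. Matching position and temperature isolates the effect of capping.

2. Establish the unirradiated background. Plate dilutions of at least twelve colonies per strain on YPD and on arginine drop-out medium with 60 mg/L canavanine and 4 mg/L adenine, and incubate at 23°C. Using many colonies keeps one early mutation from dominating.

3. Solve μ = f/ln(Nμ), with f the mutant frequency and N the cells per colony, and compare medians with 95% confidence intervals. Expect about four times the wild-type rate at 50 kb. This excess must not be credited to UV.

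4. Grow colonies overnight in YPD to 1–2 × 10^8 cells/ml, wash, and give 45 J/m² UV-C in water. Washing removes medium that would absorb the light.

5. Select on canavanine at 23°C, with dilutions on YPD to count survivors. Replica plate the resistant colonies to lysine drop-out medium, where double mutants fail to grow. Expect them only in the capping mutant.

6. Sequence both genes in some double mutants to confirm single-strand exposure. The changes should fall at pyrimidines of the unresected strand.

7. Size the main experiment from this pilot, which already includes the tendency of the markers to mutate together. Divide the number of double mutants you need by the number recovered per canavanine plate, and pour at least that many plates for use at the same dose and cell density.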